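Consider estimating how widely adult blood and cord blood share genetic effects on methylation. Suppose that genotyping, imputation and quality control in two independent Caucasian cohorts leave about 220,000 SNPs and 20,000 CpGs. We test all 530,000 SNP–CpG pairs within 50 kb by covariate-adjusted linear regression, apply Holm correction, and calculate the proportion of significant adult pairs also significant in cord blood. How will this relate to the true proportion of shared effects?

Holm correction over 530,000 tests requires a P value below roughly 10⁻⁷, or an estimate about 5.3 standard errors from zero. Nearly every significant adult pair will therefore be real, but it counts as shared only if it clears that high bar again in cord blood. An identical effect whose expected statistic sits at the threshold does so only half the time. Adult hits that passed with the help of favourable noise will repeat even less often.

Linkage disequilibrium means that one causal variant can contribute several significant pairs. Those repeats enter both numerator and denominator, however, and cohorts of the same ancestry have very similar linkage patterns. To shift the proportion much, shared signals would need systematically more or fewer tagging SNPs than unshared ones, and nothing here suggests a large difference. The repetition mainly makes the estimate less precise than the number of pairs implies.

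The calculated overlap will therefore tend to underestimate the true proportion of these adult effects that are shared. For illustration, if 90% were shared and cord blood had 50% average power to detect them, the observed overlap would be about 45%. The gap widens as the cord cohort gets smaller or the effects weaker. Read the figure as a conservative estimate, with the unreplicated pairs including both adult-specific effects and shared effects that missed the threshold.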